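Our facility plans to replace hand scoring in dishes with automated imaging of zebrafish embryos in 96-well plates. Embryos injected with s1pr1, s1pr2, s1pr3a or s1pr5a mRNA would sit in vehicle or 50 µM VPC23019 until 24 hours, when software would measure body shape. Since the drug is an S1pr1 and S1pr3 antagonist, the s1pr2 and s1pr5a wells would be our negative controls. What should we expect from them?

Use injected, vehicle-treated siblings as your negative controls, and be ready for rescue in all four drug groups. In bathed zebrafish embryos, 50 µM VPC23019 appears to counter S1pr2 and S1pr5a overexpression as well, despite its mammalian label. Automating the scoring doesn't remove that problem, so rescue in those wells needn't mean faulty software.

Don't assume the same breadth at other doses. Before attributing any effect to one subtype, plate vehicle and 1, 10 and 100 µM with control and verified knockout embryos. For now, treat VPC23019 as a broad blocker.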